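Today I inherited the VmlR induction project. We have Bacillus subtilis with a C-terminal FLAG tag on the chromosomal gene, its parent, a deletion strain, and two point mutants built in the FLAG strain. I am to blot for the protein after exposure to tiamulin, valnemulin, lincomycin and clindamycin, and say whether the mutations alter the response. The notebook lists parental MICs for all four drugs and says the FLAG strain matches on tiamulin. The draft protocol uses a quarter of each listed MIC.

I cannot let tiamulin vouch even for valnemulin. Tagging can cost nothing on one pleuromutilin and eightfold on another, which would put the draft dose at twice my strain's MIC. How often this happens is unknown, so I need to measure it.

First I will plate parent, FLAG strain and deletion together on all four drugs, tailoring each strain's range. The FLAG strain gets twofold steps from the deletion's MIC to twice the parent's. For each drug I will report parent MIC/FLAG MIC as loss and FLAG MIC/deletion MIC as retained protection, believing a single step only if it repeats.

Some loss is tolerable for following induction, provided protection remains clear on all four. If the strain sits near the deletion, I will redesign the tag.

Next I will run growth curves and blots over fractions of the FLAG strain's own MICs, reaching down to about 1% or lower, since induction can fade as growth slows. Both mutants get compared with the FLAG strain, or I would blame them for the tag's cost. Any claim about native dose dependence will need transcript measurements in the parent.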